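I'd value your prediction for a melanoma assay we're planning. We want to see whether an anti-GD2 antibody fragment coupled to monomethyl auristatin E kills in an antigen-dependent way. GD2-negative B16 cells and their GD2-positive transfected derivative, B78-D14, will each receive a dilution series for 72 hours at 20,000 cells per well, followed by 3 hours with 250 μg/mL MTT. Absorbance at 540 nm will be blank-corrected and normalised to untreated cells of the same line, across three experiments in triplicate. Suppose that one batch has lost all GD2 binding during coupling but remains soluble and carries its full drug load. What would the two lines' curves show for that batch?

I start with what the plate reader sees: formazan made by metabolically active cells, plus anything else absorbing at 540 nm. Without GD2 binding, the conjugate has no targeted route into either line. It can still enter by fluid-phase uptake, and any released auristatin can cross membranes, so I expect toxicity at sufficiently high doses.

Could pigment imitate selectivity? B16 can make melanin, whereas the B78 lineage is amelanotic, and a cell-free blank won't subtract it. That could lift the bottom of the B16 curve. However, it would have to rival the formazan signal to hide substantial killing, and I expect a smaller contribution, particularly if the medium is removed before dissolving the crystals. It also cannot make B78-D14 die at low doses. Treated wells without MTT would measure it.

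I also wonder about growth. Assuming 96-well plates, 20,000 B16 cells will probably reach confluence before 72 hours, blunting the apparent effect of an antimitotic drug. The two sublines may differ in intrinsic sensitivity too, and normalising each to its untreated wells won't remove that. My rough expectation is an offset of up to a few-fold, which would confuse a marginal result but is unlikely to reproduce a large targeting window. A free auristatin titration on both lines would size it.

For the nonbinding batch, I therefore predict broadly similar curves, near 100% viability at low and intermediate concentrations and falling only at the high end, if the series reaches that far. The B78-D14 curve should shift markedly rightwards relative to an effective binding batch, while the B16 curve should barely move. They needn't overlap exactly, but the GD2-dependent advantage should disappear despite the full drug load.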